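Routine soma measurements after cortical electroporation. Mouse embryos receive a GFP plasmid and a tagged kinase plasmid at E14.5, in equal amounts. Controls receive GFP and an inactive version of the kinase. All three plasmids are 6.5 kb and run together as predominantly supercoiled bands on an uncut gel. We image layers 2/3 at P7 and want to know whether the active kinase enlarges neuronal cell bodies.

1. Use the mix as written. A smaller, faster reporter can label deeper, earlier-born neurons that a larger partner misses, but these plasmids match in length and supercoiling, so they should reach the same cells.
2. Select green neurons throughout the labeled band, because mobility gives no reason to exclude its lower edge. The usual tag stain confirms kinase expression.
3. Outline somata blind to condition, to prevent scoring bias.
4. Compare active and inactive groups using each animal's mean area, because cells from one brain are not independent.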